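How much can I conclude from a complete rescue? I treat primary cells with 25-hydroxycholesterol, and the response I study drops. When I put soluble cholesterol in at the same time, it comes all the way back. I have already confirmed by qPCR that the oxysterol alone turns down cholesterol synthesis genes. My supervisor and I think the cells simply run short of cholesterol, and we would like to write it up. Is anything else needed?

A pattern like yours can come about in more than one way. The oxysterol, 25-HC, keeps SREBP-2 from driving the synthesis genes. Added cholesterol might supply the end product while those genes remain off. It can also bring their expression back, despite what feedback diagrams suggest. Either can give complete rescue, and your qPCR omitted the condition that would reveal whether the inhibition lasted.

Your priority is therefore to split each donor's cells among vehicle, 25-HC, cholesterol and the two together. Quantify LDLR, HMGCS1, FDFT1 and DHCR7 throughout. For each, work out 2^(−ΔCt), where ΔCt is its Ct less the reference Ct, and scale to that donor's vehicle.

Now look at the doubly treated cells. A normal response with low transcripts suggests that cholesterol went around the block. A normal response with restored transcripts leaves you unable to choose among cholesterol delivery, restarted synthesis and neutralisation of 25-HC. You could not then dismiss intermediates.

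Next, inhibit the pathway another way. Try atorvastatin doses around 5 µM, each with or without 250 µM mevalonate. Suppression that mevalonate reverses is good support for needing pathway activity. Don't be surprised if mevalonate fails against 25-HC, because enzymes below mevalonate are repressed too.

After that, examine the side branches. Check whether prenyltransferase inhibitors reproduce the statin effect, and try reversing the statin with farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol.

Finally, assay cellular cholesterol before saying it ran short. A response can fall with no detectable change in the total, though a particular membrane pool could still be affected and external lipids may contribute.

Should the genes recover, say that cholesterol opposed 25-HC and that your response followed biosynthetic gene expression. Save claims about flux until you have isotope tracing. Nobody knows why the transcripts return or how widely this happens, so your own cells and formulation need testing.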